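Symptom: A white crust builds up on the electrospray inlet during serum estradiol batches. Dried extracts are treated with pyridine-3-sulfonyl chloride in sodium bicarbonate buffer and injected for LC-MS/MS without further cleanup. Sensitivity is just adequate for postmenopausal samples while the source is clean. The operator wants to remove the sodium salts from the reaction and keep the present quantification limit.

Remedy: Replace the buffer with quinuclidine free base in acetonitrile, enough to neutralize the released HCl, plus another equivalent for a hydrochloride reagent. Try 60 °C for 15 minutes and confirm those conditions. Expect a yield like carbonate's. The customary substitute, 4-dimethylaminopyridine (DMAP), gives under half as much product with this reagent and roughly two-thirds with dansyl chloride. DMAP does suit the activated aryl fluoride MPDNP-F, so choose the base for each reagent. Because supporting evidence is limited, check absolute product areas against buffered reactions containing equal estradiol, desalting both sets identically.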